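How can a bigger database give fewer right answers? In peptide identification, each mass spectrum is assigned to its best-scoring sequence. Admit doubtful predicted sequences, and wrong variants win spectra that belonged to true peptides. In general, adding a strong contender for something limited makes a sound candidate seem to fail.

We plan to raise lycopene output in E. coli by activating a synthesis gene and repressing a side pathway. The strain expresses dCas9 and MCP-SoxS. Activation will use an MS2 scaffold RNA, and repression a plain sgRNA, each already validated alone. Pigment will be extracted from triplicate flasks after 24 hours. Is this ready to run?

Separate validation never tests what happens when parts must share, and sharing costs the weaker one. Match the cases:

- The spectrum is dCas9, which holds one guide at a time.
- The true peptide is the activating guide.
- The higher-scoring variant is the plain sgRNA, which probably captures dCas9 better.

Activation may largely disappear, and a useful pair of changes be rejected. This doesn't happen in every lab, so it needs testing.

Doubtful sequences can be filtered out, but the repressor must stay. Rebuild it on the activator's MS2 scaffold and target it downstream of the promoter, where recruited SoxS doesn't prevent repression. Before extracting pigment, measure both transcripts with neither guide, each alone and both. A targetless repressing guide should leave activation intact. If it doesn't, lower its expression and confirm that the real guide still represses adequately.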